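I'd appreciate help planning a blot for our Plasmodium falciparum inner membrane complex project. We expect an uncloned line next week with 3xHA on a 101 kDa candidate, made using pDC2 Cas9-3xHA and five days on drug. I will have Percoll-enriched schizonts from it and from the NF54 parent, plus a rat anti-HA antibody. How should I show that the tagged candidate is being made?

Get schizonts that express the same Cas9 with no other HA-tagged protein, and load them beside NF54 and your line. Cas9 expression can continue off drug, producing HA bands of roughly 168 and 95 kDa. The second is close enough to impersonate your candidate, and NF54 cannot reveal that because it has no Cas9. Capture the entire membrane and make sure the added control shows the 168 kDa band. Report the candidate as expressed only if your line has a band near its size that appears in neither control.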